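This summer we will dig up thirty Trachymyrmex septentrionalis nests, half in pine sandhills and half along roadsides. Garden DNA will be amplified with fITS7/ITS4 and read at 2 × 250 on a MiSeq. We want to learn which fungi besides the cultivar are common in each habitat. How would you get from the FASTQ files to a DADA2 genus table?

Before anything else, give every raw read pair to Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. Take the surviving pairs through primer removal, filtering with truncLen=0 and maxEE=c(2,2), denoising and merging.

In gardens sequenced your way, quality plunges near base 125 for Trichoderma and near base 200 in samples rich in Meyerozyma. Left on, those tails cause the pairs to be thrown out, so you could see plenty of cultivar and miss a nest's most abundant fungus. Trimming brings Trichoderma from virtually no merged pairs to roughly eight in ten. Trim all thirty libraries before comparing habitats.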